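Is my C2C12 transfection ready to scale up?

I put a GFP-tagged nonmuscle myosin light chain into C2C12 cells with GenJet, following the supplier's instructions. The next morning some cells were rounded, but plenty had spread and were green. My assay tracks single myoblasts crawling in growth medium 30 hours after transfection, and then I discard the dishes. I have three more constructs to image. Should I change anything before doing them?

Dishes like yours arise because the supplier's procedure has you trypsinize the cells, expose them to DNA and polymer in suspension, and replate them. Some stay rounded afterward, possibly from the stress of that handling, while others spread and express the plasmid.

This becomes a real problem when the culture must go on to fuse. Cells treated in suspension form only a few small, dim myotubes. For that purpose, you would transfect an attached monolayer at about 95% confluence in minimal serum-free medium and start differentiation about 3.5 hours later.

Your experiment, however, ends at 30 hours with single myoblasts in growth medium. Nothing has to fuse, and a nearly confluent sheet would make individual cells harder to track. Keep the supplier's procedure for the other three constructs.

Replate each at the same density, replace the medium to remove floating cells, and film spread, fluorescent cells using consistent selection rules. Include a GFP-only dish handled identically, so that you can separate effects of the constructs from effects of transfection.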